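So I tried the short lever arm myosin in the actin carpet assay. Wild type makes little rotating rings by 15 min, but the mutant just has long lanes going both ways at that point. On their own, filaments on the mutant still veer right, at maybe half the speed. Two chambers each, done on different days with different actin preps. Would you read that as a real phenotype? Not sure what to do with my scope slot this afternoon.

It looks like a real difference, since it repeated across days and actin preps, but it may be a delay. The mutant still veers right, and at half the speed it could need 30 minutes or more to make rings.

This afternoon I'd run it beside wild type at matched actin and motor densities, taking short movies every five minutes for an hour. Seal the chambers and include ATP regeneration and oxygen scavengers so that rundown doesn't fool you.

Rings at around 30 minutes would suggest speed explains it. If lanes persist at an hour with filaments still moving, compare single filament turning per micrometre, since straighter paths could favour lanes. The next control would be wild type slowed to the mutant's speed with lower ATP. Before concluding that the mutant can't make rings, try both motors with a half to a third as much actin, since a crowded carpet may hold filaments in lanes and delay rings.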